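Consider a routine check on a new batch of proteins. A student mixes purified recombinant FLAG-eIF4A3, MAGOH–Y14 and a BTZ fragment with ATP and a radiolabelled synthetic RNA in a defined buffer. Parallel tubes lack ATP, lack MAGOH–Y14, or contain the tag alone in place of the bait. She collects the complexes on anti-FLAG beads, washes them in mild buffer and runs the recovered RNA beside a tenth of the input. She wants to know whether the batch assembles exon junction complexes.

The mild pulldown answers this question, and she can analyse the gel she already has.

Gentle washing becomes misleading when RNA is spliced in nuclear extract. There, eIF4A3 can recover stalled RNA on which no exon junction complex has been deposited, probably by associating with spliceosomal proteins. The remedy in that setting is 1% Empigen BB during binding and washing. It removes the loose association, while the clamped eIF4A3–MAGOH–Y14 complex survives without crosslinking.

These tubes, however, contain only purified proteins and RNA. There is no spliceosome to bridge the bait to the label, so an Empigen comparison is unnecessary.

For each tube, she should subtract the tag-only signal from the pulldown signal, divide by the input signal and multiply by 0.10, the fraction of input loaded. She should then compare the complete reaction with the two omissions. The tube without MAGOH–Y14 matters most, because it shows how much RNA is retained when nothing locks eIF4A3 shut. Recovery that clearly depends on both ATP and MAGOH–Y14 indicates that the batch assembles the complex.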